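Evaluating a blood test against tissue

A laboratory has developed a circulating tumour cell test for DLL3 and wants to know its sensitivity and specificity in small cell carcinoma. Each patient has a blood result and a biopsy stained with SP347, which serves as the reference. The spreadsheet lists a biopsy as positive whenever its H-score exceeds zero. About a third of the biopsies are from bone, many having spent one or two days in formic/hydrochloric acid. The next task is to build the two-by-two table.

Sensitivity is the fraction of reference-positive patients whom the blood test detects, so it depends on those patients really being positive. Bone biopsies need attention first. Long exposure to strong acid can confer membranous SP347 staining on negative cells. A correct negative blood result then counts as a miss. The same acid can erase genuine staining, making a correct positive blood result look like a false alarm.

Begin by adding the decalcifier and exposure time to every row. Return to the slides and enter cytoplasmic and membranous staining in separate columns, remembering that authentic expression is typically granular and cytoplasmic. The H-score alone cannot make this distinction.

Next, relabel every membranous-only biopsy exposed to prolonged strong acid as "indeterminate, possible decalcification artefact". However high its score, it belongs on neither side of the table. Seek a replacement reference from undecalcified or validated, gently decalcified tumour, preferably from the same lesion. Recutting the original block reproduces the problem, and the blood result must not decide its own reference.

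Then validate each tissue process. Pass replicate negative, low-expressing and higher-expressing materials through it for the times actually used, and compare with counterparts given just 24 hours in neutral buffered formalin. Only a negative that has been through the acid can expose false staining. Two readers should note localisation and calculate 1 × percent weak + 2 × percent moderate + 3 × percent strong cells. The process is acceptable when negatives stay clear, low expression is still visible, the pattern survives and scores move about as little as they do between replicates and readers.

Finally, calculate sensitivity as true positives divided by all reference positives, and specificity as true negatives divided by all reference negatives. State how many patients remain indeterminate, and repeat the calculation without biopsies from processes that failed validation. Do not adjust scores mathematically. Knowledge of this artefact rests on sparse cell-line evidence, and its frequency in patient tissue is unknown.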